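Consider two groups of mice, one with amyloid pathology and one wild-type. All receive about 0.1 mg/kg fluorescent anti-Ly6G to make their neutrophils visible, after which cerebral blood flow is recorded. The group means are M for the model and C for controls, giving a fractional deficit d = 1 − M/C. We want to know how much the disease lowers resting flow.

The target is D = 1 − M₀/C₀, where M₀ and C₀ are the untreated flows. If labelling raises these by fractions a and w, then M = M₀(1 + a) and C = C₀(1 + w). Hence 1 − d = (1 − D)(1 + a)/(1 + w), which rearranges to

D = 1 − (1 − d)(1 + w)/(1 + a).

The injection cancels only when a = w, which equal doses do not ensure. Without depleting neutrophils, anti-Ly6G probably weakens their grip on endothelium. Amyloid mice have stalled capillaries to reopen, while wild-types have few, so a can be positive with w near zero. Then d understates D, whatever the sample size. Hypothetically, d = 0.08, a = 0.15 and w = 0 give D = 0.20.

Low-dose evidence is scant and laboratories' findings conflict, so a and w must be measured locally. Follow fixed regions across injection in age-matched mice of both genotypes, matching your dose and timing and removing drift with vehicle controls. Propagate the errors in d, a and w, then compare D with these animals' pre-injection deficit, which measures it directly. Lacking calibration, present d as a post-antibody value that is probably too small.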